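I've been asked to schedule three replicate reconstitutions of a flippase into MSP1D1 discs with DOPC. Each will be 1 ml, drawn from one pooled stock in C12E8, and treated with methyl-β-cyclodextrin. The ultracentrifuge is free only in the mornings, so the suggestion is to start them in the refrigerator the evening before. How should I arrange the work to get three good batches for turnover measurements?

Variation between purifications would be the usual concern, but the pooled stock disposes of that. I'm more interested in the assumption that a long, cold step suits a process whose trigger acts quickly. If the solubiliser goes before the parts can rearrange, the outcome is probably shaped early, and the remaining hours may contribute little.

In my tubes, cyclodextrin could take up the detergent before cold lipids have exchanged enough. Empty discs are fewer and less uniform when made cool, though I don't know how much loaded ones suffer. I could get three similarly poor batches and mistake their agreement for success.

So I won't rely on DOPC's being fluid in the refrigerator. This method calls for brief warmth, and that fits into the morning. I'll give each tube 5 minutes at 30 °C, mix in cyclodextrin equimolar with total detergent, and incubate for 15 minutes. Beforehand I'll try one aliquot, resolubilising its discs with detergent and substrate to compare turnover per enzyme with the stock. If activity holds, all three can go from the warm block into a 20-minute spin at 4 °C, followed by cold size exclusion.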